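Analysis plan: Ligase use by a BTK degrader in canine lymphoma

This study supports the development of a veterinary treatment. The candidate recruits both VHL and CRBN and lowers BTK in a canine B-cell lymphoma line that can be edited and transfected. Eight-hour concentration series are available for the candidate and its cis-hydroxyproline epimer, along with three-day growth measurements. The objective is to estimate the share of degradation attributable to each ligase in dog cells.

Primary comparison. We will compare the same candidate molecule across matched wild-type, VHL-knockout and CRBN-knockout cells, reporting changes in half-maximal degradation concentration and maximal rate. Independent clones will be analyzed separately because clonal differences can enlarge apparent effects. Should editing fail, we will substitute pretreatment with 20 µM VH298 or pomalidomide, validated against single-ligase degraders in this line.

Rationale. The existing curves cannot supply the estimate. Epimerization may raise intracellular exposure enough for the surviving CRBN arm to equal or exceed the candidate, even where VHL is a major contributor.

Comparability of the pair. Candidate and epimer will be compared in VHL-null cells, where both are restricted to CRBN. Higher epimer potency will be classed as a VHL-independent advantage that confounds the wild-type data.

Exposure. CRBN tracer displacement will yield R = IC50(live)/IC50(lysed) for each compound at times bracketing eight hours. A reduced epimer R alongside equivalent lysed IC50 values will be read as suggesting greater intracellular availability. Prior support is slight and rests on engagement measurements, so no direction or magnitude is assumed.

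Kinetics. The BTK fraction remaining will be fitted at every concentration to F(t) = 1 − Dmax × (1 − exp(−λt)), where Dmax denotes maximal loss and λ the rate constant. After hook-effect concentrations are excluded, the plateau of λ against concentration will define λmax. If the knockout values sum to the wild-type value within uncertainty, VHL's share will be approximated as λmax(CRBN knockout)/λmax(wild type), with the remainder assigned to CRBN. Otherwise, shifts will be reported without shares. Unchanged rate and potency after VHL deletion will be reported as no detectable benefit in this line.

Acceptance criteria. BTK must remain stable with the epimer in CRBN-null cells, the N-methyl glutarimide analog in VHL-null cells, and the doubly disabled analog in every background. Growth data will be excluded because BTK inhibition can also slow proliferation.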